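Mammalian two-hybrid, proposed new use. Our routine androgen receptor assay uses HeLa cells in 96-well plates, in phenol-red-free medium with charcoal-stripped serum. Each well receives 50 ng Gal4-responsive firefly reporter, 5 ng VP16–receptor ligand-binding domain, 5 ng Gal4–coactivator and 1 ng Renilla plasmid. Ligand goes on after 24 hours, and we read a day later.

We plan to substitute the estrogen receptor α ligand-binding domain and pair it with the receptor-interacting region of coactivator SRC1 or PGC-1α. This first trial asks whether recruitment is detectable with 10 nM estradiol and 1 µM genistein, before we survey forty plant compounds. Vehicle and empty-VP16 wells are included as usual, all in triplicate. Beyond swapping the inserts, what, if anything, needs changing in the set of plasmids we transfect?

Let's see whether the estrogen receptor needs anything the androgen receptor didn't. Its ligand-binding domain homodimerizes and, with agonist bound, grips coactivator LXXLL motifs directly, so there's no partner such as RXR to supply. The receptor-interacting regions of SRC1 and PGC-1α both carry those motifs. HeLa cells have essentially no ERα to compete for them, and your medium already limits background estrogens.

Could ligand raise firefly without recruitment? The receptor has its own activation function, but it's fused to VP16 and lacks a DNA-binding domain, so it needs the Gal4 fusion to reach the reporter. Genistein can stabilize luciferase or affect transcription more generally, but that would also appear in the treated empty-VP16 wells. And 1 µM should occupy a good share of the receptor while staying below the usual range for kinase inhibition.

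The Gal4 side gives me more pause. PGC-1α's main receptor-binding motif lies beside a strong activation domain, so depending on the fragment boundaries, that fusion could drive the reporter alone and compress your fold induction. Would I reverse the fusions in advance? That would put the receptor on Gal4, where it would respond to ligand through endogenous coactivators, giving you a ligand-dependent background. Besides, your empty-VP16 wells will expose any self-activation, and SRC1's interacting region is separate from its main activation domains. Finding out which pairing gives a usable window is what this trial is for.

That leaves the amounts. Five nanograms of each fusion already works with this reporter in these cells, and 10 nM estradiol should be near saturating, so those wells will tell you directly whether the new pairs give enough signal.

I'd change nothing beyond the inserts. Transfect the same four plasmids in the same amounts, and run the trial as planned.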